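A numerical norm preserves the properties of whatever it was built on, and makes other things seem more similar than they are.

In neuronal imaging, for instance, peak brightness norms from an older calcium indicator can make healthy mice carrying a faster one look unresponsive. Brief peaks escape the camera, and probably build up less. The expectation is too high because the old indicator's peaks were high.

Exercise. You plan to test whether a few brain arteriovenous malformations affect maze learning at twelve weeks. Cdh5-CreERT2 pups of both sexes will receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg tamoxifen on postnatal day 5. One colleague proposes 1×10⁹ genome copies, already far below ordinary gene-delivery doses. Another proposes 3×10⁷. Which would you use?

Solution. The first proposal is modest only by the standards of another purpose, so expect it to err toward that purpose. Gene delivery, like the old indicator, supplies large numbers. It seeks widespread transduction, while sparse lesions probably arise from rare events. In this system, 1×10⁹ copies produces nearly 60 lesions and reduces survival. You would test heavily affected survivors and attribute their deficits to mild disease.

Choose 3×10⁷, because it matches the burden you want: roughly two lesions, with survival to adulthood. That figure comes from limited measurements, and the analogy could not supply it. Confirm it for your vector lot by piloting 1×10⁷, 3×10⁷ and 1×10⁸ copies, then counting lesions throughout the brain at twelve weeks.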